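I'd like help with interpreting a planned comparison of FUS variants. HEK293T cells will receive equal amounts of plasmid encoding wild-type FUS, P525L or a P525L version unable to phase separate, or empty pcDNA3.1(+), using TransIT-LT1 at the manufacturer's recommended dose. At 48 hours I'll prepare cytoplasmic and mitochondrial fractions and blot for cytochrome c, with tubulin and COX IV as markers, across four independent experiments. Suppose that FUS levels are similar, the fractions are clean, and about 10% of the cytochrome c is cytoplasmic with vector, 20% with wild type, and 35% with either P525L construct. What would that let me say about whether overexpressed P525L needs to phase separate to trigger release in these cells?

Your vector control is the right baseline for asking whether transfection itself causes release. TransIT-LT1 can stress cells, but it is fairly gentle on HEK293T at the recommended dose, and every group receives the same reagent and DNA load. Its contribution, along with leakage during fractionation, is contained in the 10% seen with vector. To explain 35%, it would have to do several times more damage specifically in the P525L wells, and there is no reason to expect that. Similar FUS levels also make expression an unlikely explanation for the excess over wild type.

I would also consider whether the two P525L constructs match because the assay has reached a ceiling. Release tends to be nearly all-or-none in each cell, so a bulk value could plateau if only about a third of cells were transfected. HEK293T cells usually transfect well above that, making such a ceiling unlikely. A single 48-hour measurement could still miss a difference in onset, but that would mean phase separation affects the speed of release, without making it necessary.

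Taking the variant's inability to phase separate as holding in these cells, you could say that overexpressed P525L does not need to phase separate to trigger cytochrome c release in HEK293T cells at 48 hours. Both P525L constructs raise the cytoplasmic share by 25 percentage points over vector, compared with 10 for wild type, so the defective version retains the whole effect, including the 15-point excess associated with the mutation. A requirement for phase separation would have predicted a fall towards the wild-type or vector value. The result would not establish that FUS acts directly on mitochondria, or that condensates are irrelevant in motor neurons at endogenous expression.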